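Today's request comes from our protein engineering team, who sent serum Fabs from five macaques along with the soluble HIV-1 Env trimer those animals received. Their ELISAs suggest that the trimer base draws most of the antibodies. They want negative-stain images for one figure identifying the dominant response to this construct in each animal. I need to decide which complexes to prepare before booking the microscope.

I would need two probes if I were listing all targeted epitopes, calling a site untargeted, or comparing repertoires between groups. A matched trimer can overlook subdominant antibodies, often against conserved gp41, that a separate heterologous complex brings into view.

This figure concerns only the dominant response to the construct itself. Finding another faint specificity would leave that answer unchanged, and a different strain might lose the very binders I need to show. Five complexes with the matched trimer will do.

For each macaque, I will leave 15 µg of trimer with 0.5 mg of Fab overnight, isolate the complex by size exclusion, and prepare stained grids. I will collect similar particle totals, classify them, and see which site is occupied most consistently. I will also count disassembled particles, because base antibodies can pull trimers apart. Since occupancy is only a rough guide to abundance, I will compare the result with the team's ELISAs.

The legend will say that the panels show the predominant response detected on the immunogen. I can book the session now.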